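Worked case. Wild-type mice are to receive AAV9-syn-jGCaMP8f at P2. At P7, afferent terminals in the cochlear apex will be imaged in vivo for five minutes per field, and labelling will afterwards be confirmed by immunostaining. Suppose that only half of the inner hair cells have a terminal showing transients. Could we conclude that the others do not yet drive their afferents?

The conclusion treats a failure to detect something as proof of its absence. That requires a signal strong enough to have been seen, and in a small, faint object, real fluctuations can be lost in photon noise. Here the objects are terminals with five days of viral expression, so working synapses could be classed as immature.

The conclusion does not follow. This labelling method reveals about ten times fewer transients than transgenic GCaMP6, probably because expression is low, and can leave half of normal hair cells apparently without active terminals. Staining shows that the protein is present, but not that it was bright enough in life. To estimate the active fraction, give up the newer indicator and use Snap25-GCaMP6s mice. Record for at least five minutes, and report the fraction among visible terminals together with the recording duration.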